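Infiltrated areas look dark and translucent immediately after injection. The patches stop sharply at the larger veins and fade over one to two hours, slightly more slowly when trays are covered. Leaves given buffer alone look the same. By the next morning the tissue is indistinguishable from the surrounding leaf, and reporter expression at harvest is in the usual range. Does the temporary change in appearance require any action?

No, this is what a successful infiltration looks like. Liquid fills the air spaces between the cells, so the tissue scatters less light and appears dark and translucent. The larger veins block its spread, and the patch fades as the water is absorbed or evaporates, which takes longer under a cover. Your matching buffer controls, overnight recovery and normal expression all show that the leaves are fine.

Carry on as you are. It helps to outline each patch with a soft marker while it is still visible, so that you sample only infiltrated tissue at harvest.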